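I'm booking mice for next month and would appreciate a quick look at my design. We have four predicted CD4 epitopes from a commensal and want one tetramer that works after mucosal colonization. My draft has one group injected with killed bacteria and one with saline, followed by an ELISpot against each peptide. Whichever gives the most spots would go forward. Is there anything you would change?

Yes, I would reverse the design. Bacterial immunization may find a dominant epitope, but it can leave other usable ones undetectable. Use four groups, each receiving one peptide in adjuvant, plus an adjuvant-only group. On day 12, culture their CD4 cells and presenting cells with whole killed bacteria, peptide or nothing. Peptide priming supplies enough responders, and bacterial recall tests natural processing. Subtract unstimulated counts, and accept only candidates that outperform the adjuvant group with both antigens. Experience with this is limited, so confirm your tetramer in colonized versus sham-treated animals.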